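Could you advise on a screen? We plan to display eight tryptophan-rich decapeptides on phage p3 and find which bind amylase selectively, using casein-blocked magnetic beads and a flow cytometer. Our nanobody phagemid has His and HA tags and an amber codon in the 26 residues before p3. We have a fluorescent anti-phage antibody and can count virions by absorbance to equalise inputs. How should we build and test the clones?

Uneven phage yield is the usual concern, but counting virions takes care of that.

I would look instead at the attachment, which in your vector would be over twice as long as the molecule being judged. Added material can create contacts that then get credited to its carrier. In worm neurons, the fluorescent tag mNeonGreen forms spots, probably by aggregating, so a diffuse protein could seem to occupy organelles.

Your 26 residues might likewise make a selective peptide stick to blocked beads, and you would discard it. This can happen in milk-blocked wells, for unknown reasons. The evidence is narrow, so on beads it is only a suspicion. Unlike the worm tag, though, the linker can look harmless alone. The background needs peptide and linker together, so clean control phage cannot exclude it.

Build each clone as signal peptide, decapeptide, three alanines, then p3. Delete the tags and amber codon by inverse PCR, since your antibody needs neither. If you also use the original vector, retest any sticky candidate on the short spacer before calling it nonspecific. Compare both versions in matched dilutions on amylase beads and casein-only beads, with peptide-free phage for each vector. Keep the peptide if background falls while amylase binding persists.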